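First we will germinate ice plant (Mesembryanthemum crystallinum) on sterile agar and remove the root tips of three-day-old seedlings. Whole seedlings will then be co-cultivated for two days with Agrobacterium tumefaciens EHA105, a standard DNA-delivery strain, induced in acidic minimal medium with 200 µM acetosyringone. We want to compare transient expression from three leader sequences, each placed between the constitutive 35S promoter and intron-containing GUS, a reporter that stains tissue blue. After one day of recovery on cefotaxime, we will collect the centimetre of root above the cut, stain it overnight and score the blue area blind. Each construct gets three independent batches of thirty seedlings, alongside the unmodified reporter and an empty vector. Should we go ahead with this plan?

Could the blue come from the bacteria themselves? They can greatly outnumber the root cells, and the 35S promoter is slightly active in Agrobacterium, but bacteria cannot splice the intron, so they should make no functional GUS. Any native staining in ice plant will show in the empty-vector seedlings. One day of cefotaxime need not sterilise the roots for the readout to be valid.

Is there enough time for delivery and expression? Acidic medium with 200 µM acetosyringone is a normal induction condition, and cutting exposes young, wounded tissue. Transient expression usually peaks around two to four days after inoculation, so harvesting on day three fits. Timing only helps if the collected tissue expresses the gene at all, though. Does the root? The entire seedling is inoculated, so the cut is just one of several possible places for expression, and all the controls would be sampled from that same centimetre. If it stayed white, they could not tell me whether infection had failed or had succeeded elsewhere.

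General principles would have me bet on the wound, and it took testing in ice plant to suggest otherwise. With EHA105, seedlings of this age usually stain in the cotyledons, occasionally in the hypocotyl, and not detectably in the root. Cutting the tip improves the overall rate without making the root turn blue. Why this happens is unsettled, and the pattern rests on limited evidence.

Change the harvest to cotyledons before running the comparison. A dozen seedlings infected with the unmodified reporter and stained whole would verify that choice within a week. I think root segments would very probably be blank for all three leaders, however many batches were scored.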